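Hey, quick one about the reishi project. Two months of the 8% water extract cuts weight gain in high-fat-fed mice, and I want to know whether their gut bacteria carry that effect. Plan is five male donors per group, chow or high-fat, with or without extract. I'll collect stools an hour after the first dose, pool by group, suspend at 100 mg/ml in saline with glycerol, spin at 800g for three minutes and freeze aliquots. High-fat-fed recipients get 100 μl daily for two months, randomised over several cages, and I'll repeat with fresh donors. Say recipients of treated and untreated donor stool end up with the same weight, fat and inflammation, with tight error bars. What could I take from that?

The obvious reading would be that the bacteria don't carry the effect. With randomised recipients, several cages, a repeat and tight error bars, you'd have good evidence that the two stool preparations act alike.

But that only tests your idea if the treated donors' microbiota had changed by the time you collected, and you're collecting an hour after the first dose. Gut transit in a mouse takes several hours, so those pellets come from material that was already in the lower gut before dosing. Little or no extract will have reached it, and shifting the community takes roughly days to weeks of treatment. Within each diet, you'd effectively be comparing untreated stool with untreated stool. Dosing recipients for two months just delivers that same frozen starting community, and fresh donors on the same schedule would reproduce the problem.

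I'd treat the donors for the full two months, confirm that they gain less weight, and check by 16S sequencing whether their microbiota differs from that of controls. Then collect and freeze, leaving about a day after the last dose to limit extract carryover, and check that the donor communities establish in the recipients. A tight null from that experiment would count against the bacteria being sufficient to transfer the benefit.

As planned, though, matching recipients are what you'd expect whether or not the bacteria matter, so you couldn't take anything from it about how reishi works.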